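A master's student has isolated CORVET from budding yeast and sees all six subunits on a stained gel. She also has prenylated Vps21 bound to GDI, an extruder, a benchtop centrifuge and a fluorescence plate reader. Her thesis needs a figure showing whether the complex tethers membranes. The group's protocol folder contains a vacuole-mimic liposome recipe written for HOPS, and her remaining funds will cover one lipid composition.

**Question 1. Which composition should she pay for?**

She should make the complete dilinoleoyl vacuole mimic with PI3P increased to 10 mol%. Recipes written for HOPS usually provide 1–2 mol%, which is probably five to ten times too little for CORVET. Copying the folder could therefore make an active complex seem inactive, even though PI3P appears on the ingredient list.

PC gives up the space. Each micromole of total lipid should contain:

| Component | nmol |
|---|---|
| Long-chain PI3P | 100 |
| Dilinoleoyl PC | 376 |
| Dilinoleoyl PE | 180 |
| Soy PI | 180 |
| Ergosterol | 80 |
| Dilinoleoyl PS | 44 |
| Dilinoleoyl PA | 20 |
| Diacylglycerol | 10 |
| Fluorescent PE | 10 |

**Question 2. Could she offset the cost by simplifying the other lipids?**

No. Abundant PI3P is insufficient in a bare dilinoleoyl PC/PE membrane, and it is unknown which of the missing components matter. Palmitoyl-oleoyl lipids are also a poor substitute, possibly because CORVET needs a loosely packed bilayer.

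**Question 3. How should she obtain and interpret the measurement?**

1. She extrudes the liposomes to 100 nm.
2. She adds Vps21–GDI at one Rab per 1,000 lipids, with 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, she adds 25 mM magnesium chloride.
3. She combines 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, alongside buffer-only and Rab-free controls.
4. She reads the fluorescence, centrifuges at 2,500 × g for 5 minutes and reads the supernatant.
5. She calculates the tethered fraction as 1 − (second reading / first reading).

A value well above both controls indicates Rab-dependent tethering. A weak value should send her to check the lipids before repurifying. Support for the 10 mol% figure is narrow, so her thesis should not call it an optimum or a physiological concentration. With more funds, she could titrate to 10 mol% or beyond, setting PC to 47.6 minus the PI3P percentage.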